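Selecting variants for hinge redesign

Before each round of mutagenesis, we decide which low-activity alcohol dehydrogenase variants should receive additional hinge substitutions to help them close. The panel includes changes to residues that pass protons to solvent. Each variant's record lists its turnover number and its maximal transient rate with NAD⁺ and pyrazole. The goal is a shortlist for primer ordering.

Ranking by the recorded rates could send you to repair hinges that already work. Relay variants may be slow at removing a proton from bound pyrazole, a first-order event that persists at any pyrazole concentration.

1. Retest candidates and wild type with pyrazole, caprate and trifluoroethanol. These trap the closed state with different chemical demands, while any preceding closure must keep the same constants.
2. Monitor protein fluorescence at 320–340 nm with 295 nm excitation, since quenching responds to closure.
3. Titrate both reagents. At saturating trap, use k_obs = k_lim[NAD⁺]/(K_A + [NAD⁺]), and express k_lim and k_lim/K_A relative to wild type so that traps can be compared.
4. Remove variants that are severely impaired with just one trap, because their defect probably follows closure. This step matters most to the shortlist.
5. Rank the rest by closing constants from global numerical fits to their fastest trap's traces, with individual fluorescence factors for each species, since k_lim blends several steps.
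6. Treat close rankings as ties. The approach has had little validation across mutants, assumes trapping follows closure, and may retain some delay from even the best trap.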